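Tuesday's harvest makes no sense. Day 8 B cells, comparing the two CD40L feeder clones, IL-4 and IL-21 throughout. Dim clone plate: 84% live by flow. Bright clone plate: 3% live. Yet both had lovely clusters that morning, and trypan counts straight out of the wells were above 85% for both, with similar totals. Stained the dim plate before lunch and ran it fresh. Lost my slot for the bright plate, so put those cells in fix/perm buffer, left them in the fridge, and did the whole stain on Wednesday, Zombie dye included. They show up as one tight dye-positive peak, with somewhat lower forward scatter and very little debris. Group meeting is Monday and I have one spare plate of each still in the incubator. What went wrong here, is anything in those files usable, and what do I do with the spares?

The bright cells were almost certainly fine. Fix/perm before Zombie lets the dye into every cell, giving that single positive peak, and fixation explains the lower scatter.

- The dim file is usable.
- The bright file's viability is unrecoverable. Fixation-tolerant markers may give a rough phenotype, but you can't exclude dead cells or fairly compare intensities.

Harvest both spares together before Monday, feeding them if they must wait. Count, stain with Zombie in protein-free PBS for 15 to 20 minutes, wash, then surface stain. Include a half heat-killed control. If your slot disappears, fix after staining, wash, and refrigerate in the dark overnight.

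At group meeting, show Tuesday's trypan counts as the day 8 comparison, alongside the spares labelled with their actual culture day.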